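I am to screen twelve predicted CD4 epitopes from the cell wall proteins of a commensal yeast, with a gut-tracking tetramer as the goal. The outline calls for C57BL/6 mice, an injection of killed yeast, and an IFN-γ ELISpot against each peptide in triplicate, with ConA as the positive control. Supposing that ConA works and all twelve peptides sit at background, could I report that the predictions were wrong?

The mice would see an entire organism, while each well asks about a single fragment. When immunity has that many targets, it is probably shared out thinly, leaving the cells for a perfectly good epitope too scarce to count. ConA would only tell me that the cells can make cytokine.

With bacteria, priming on whole organisms can miss an epitope whose tetramer does find T cells after mucosal colonization. For yeast that is only my suspicion, but yeast hardly offers fewer proteins. I could report that no response was detected. If I called the predictions wrong, I might bury the very peptide we need.

The way to check is to expand the cells with peptide first, and then ask whether they recognise processed yeast. I'll borrow the bacterial recipe: 100 µg of each peptide under the skin with 25 µg LPS in incomplete Freund's adjuvant, plus an adjuvant-only group. On day 12, purified CD4 cells go onto irradiated naive splenocytes with peptide, titrated whole killed yeast, or nothing. A naturally presented epitope should beat the control mice on both peptide and yeast, after background subtraction. If I prime in pools, I'll retest promising members singly, since the yeast wells can't tell me which one is responsible.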